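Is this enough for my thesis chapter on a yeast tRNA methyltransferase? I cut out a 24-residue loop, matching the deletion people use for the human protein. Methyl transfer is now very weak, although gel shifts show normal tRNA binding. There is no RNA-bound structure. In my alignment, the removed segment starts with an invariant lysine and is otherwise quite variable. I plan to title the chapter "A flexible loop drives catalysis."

That lysine could explain everything. Conserved edge residues can position a substrate, and normal binding does not show correct positioning. Make three proteins: a deletion of just the variable interior, your present deletion with only the lysine restored, and a lysine-to-alanine mutant of the intact enzyme. Titrate them against wild type over a thousandfold range, comparing the amounts needed for equal methylation. If the first two work and the third is impaired, credit the lysine in this assay. If deletions sparing both edges fold but remain weak, the loop's body probably contributes.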